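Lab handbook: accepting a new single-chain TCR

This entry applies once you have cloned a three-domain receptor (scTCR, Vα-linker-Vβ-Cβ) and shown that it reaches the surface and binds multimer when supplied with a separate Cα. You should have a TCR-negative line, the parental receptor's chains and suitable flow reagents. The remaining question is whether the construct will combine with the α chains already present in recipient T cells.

Most people would first coexpress the scTCR with α alone. Almost any unopposed α rescues it, so reject only on mispairing that survives competition.

1. Make a CDR3α point mutant that, with Cα, expresses but cannot bind multimer. Binding restored by parental α then distinguishes Vα replacement from Cα borrowing.
2. Express both versions alone (A), with Cα (B), with α (C), with α and full-length β (D), and with α and Cα, with and without β (E). These competitors mimic recipient cells.
3. Include parental and several unrelated human α chains, since strengths vary. Use nonparental β from another Vβ family to keep staining interpretable.
4. Calculate (D − A)/(B − A) from the scTCR's Vβ signal, since CD3 also counts ordinary receptors. Favor low values, little restored binding and strong unsilenced binding in E. Compare replicates, because this index is unvalidated.
5. Confirm in primary T cells, including titrated peptide and processed antigen, because cell lines can miss replacement.
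6. Before abandoning a construct, try a disulfide between Vα and the linker's C-terminal end, which can limit replacement.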